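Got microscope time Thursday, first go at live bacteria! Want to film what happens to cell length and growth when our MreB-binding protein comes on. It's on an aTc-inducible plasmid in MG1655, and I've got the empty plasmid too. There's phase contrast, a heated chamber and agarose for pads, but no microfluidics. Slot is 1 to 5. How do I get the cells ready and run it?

I'd put uninduced, exponentially growing cells onto pads containing aTc and film both strains side by side for three hours.

Start overnights with antibiotic on Wednesday. At about 10:30 on Thursday, dilute 1:200 and 1:1000 into warm LB with antibiotic, so that one is near OD600 0.2 to 0.3 when you need it. Around noon, melt 1.5% agarose in LB, cool to about 50 °C and add aTc to half, at your usual dose or 100 ng/mL. Cast pads about 1 mm thick between slides, using stacked Gene Frames if available, and keep them humid and dark. You want each strain with and without aTc, on separate pads because it diffuses. Make spares, including some with less aTc.

Ask for the chamber to be at 37 °C by noon, since warming causes focus drift. At 1, dilute cells to about OD 0.03, spot 1 µL per pad, let it soak in, add a No. 1.5 coverslip and seal with the frame or VALAP, leaving air beside the pads for oxygen. Note the spotting time, as that is time zero. Choose three to five sparse fields per pad near an air edge, and image at 100x every two minutes with low light and autofocus. Without a motorised stage, follow one induced field and photograph the controls before and after.

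Controls should double every 20 to 30 minutes and may pile up after two hours. Measure width as well as length, because disrupting MreB usually makes cells fatter, then rounder, over a few generations. If the controls stall too, suspect drying, temperature or oxygen and mount a spare. If the empty plasmid strain slows only with aTc, try both strains on the lower dose. Inducing a freshly diluted liquid culture can slow growth even without an insert, masking the protein's effect, though this may not apply on pads.

Also induce a liquid sample of each strain at about OD600 0.5 and image those at 4:30. That gives you a result even if the movie drifts.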